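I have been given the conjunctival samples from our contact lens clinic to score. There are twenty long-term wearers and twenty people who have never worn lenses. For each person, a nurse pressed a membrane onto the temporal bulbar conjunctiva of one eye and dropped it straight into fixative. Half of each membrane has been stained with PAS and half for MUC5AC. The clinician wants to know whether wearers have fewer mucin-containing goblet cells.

These images arise when a membrane lifts the outer cell layers off the eye and fixative preserves whatever they contain. PAS colors the carbohydrate in the granules, and the antibody identifies MUC5AC. A positive cell therefore held mucin at the moment of fixation.

When would that mislead me? It would if the cells had spent a week or two in a dish and I took their contents as proof of ongoing production. Cultured goblet cells can keep staining after their MUC5AC message has gone, possibly because they retain old stores. I would then need to track RNA, intact protein, storage and release, with fresh cells for comparison.

These membranes went straight from the eye into fixative. There was no period in culture during which the cells could drift from their state in the patient, and the clinician is asking how many contain mucin. Ordinary counting answers that, so here is my plan.

1. I will have someone code the slides so that I cannot tell who wears lenses.

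2. I will check the staining controls and exclude areas with poor cell pickup, using a rule fixed beforehand. Bare membrane must not count as epithelium without goblet cells.

3. I will select the same number of fields per specimen on a regular grid, because goblet cells are patchy.

4. I will divide positive cells by the epithelial area examined to get cells per square millimeter, keeping the two stains separate.

5. I will ask a colleague to recount a subset to check agreement.

6. I will compare groups using one value per person for each stain, with Welch's t-test if the distributions are reasonable, and give the difference with its confidence interval.

I can report the result as the density of mucin-containing goblet cells at the sampled site. The slides already on my bench are enough.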